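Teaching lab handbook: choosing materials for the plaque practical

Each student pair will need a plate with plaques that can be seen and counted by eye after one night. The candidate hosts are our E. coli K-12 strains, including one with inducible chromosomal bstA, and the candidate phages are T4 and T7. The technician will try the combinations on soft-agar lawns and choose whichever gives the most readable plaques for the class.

A plaque assay directly shows whether a phage makes visible plaques on a particular lawn. Trouble arises when that result is taken as the strength of a defense, since induced BstA in E. coli often protects more in liquid culture than spot plates indicate. This practical needs only readable plaques, so plating measures exactly what matters.

1. Pour lawns with the medium, agar concentration and any inducer that the class will use, because these conditions can change how plaques look.
2. Spot tenfold dilutions of each phage on each host. This finds the countable range with few plates.
3. Incubate for the interval between class sessions, because plaques that are distinct early can merge later, especially those of T7.
4. Repeat the promising combinations on whole plates, aiming for about 30–100 plaques, so that beginners can tell them apart.
5. Repeat once with a fresh culture to make sure that the appearance is dependable.
6. Choose the combination with the clearest separate plaques, and prepare it for the class at the dilution you tested.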